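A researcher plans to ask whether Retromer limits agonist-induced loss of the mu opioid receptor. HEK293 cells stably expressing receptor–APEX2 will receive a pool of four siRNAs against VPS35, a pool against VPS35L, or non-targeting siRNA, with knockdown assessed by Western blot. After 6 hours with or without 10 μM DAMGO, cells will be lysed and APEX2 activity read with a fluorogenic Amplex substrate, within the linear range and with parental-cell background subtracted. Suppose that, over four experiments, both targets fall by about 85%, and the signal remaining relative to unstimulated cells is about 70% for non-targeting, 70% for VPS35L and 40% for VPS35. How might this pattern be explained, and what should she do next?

Agonist-induced loss doubles, from 30% to 60%, when VPS35 is depleted. That fits Retromer retrieving internalized receptor from endosomes, so that without it more reaches lysosomes, where APEX2 activity is lost. VPS35L belongs to the related Retriever complex, which appears dispensable at this depth of knockdown.

If that reading proved wrong despite good controls, I would look first at the siRNA pool. The Western shows that VPS35 fell, but cannot show what else fell, and neither the non-targeting nor the VPS35L pool shares its seed sequences. Repeating the experiment would simply reproduce an off-target effect. However, the unintended gene would need to be silenced enough to double agonist-dependent loss, since normalizing to unstimulated cells removes simple effects on expression or cell number. Pooling dilutes each sequence, and the result is just what Retromer's established role in recycling predicts. An off-target cause is therefore possible but much less likely.

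The blot also cannot show whether the remaining 15% of VPS35L is enough to work. That could hide a modest Retriever contribution, but it would not undermine the positive VPS35 result.

The likeliest explanation is that Retromer limits receptor downregulation by promoting recycling, with no detectable requirement for Retriever here. She should next test the four VPS35 siRNAs individually and rescue with siRNA-resistant VPS35, expecting the remaining signal to return towards 70%. She can then measure internalization and surface recovery after DAMGO washout, expecting similar initial uptake but poorer recycling. Showing that bafilomycin or lysosomal protease inhibitors reduce the extra loss would tie it to lysosomal delivery.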